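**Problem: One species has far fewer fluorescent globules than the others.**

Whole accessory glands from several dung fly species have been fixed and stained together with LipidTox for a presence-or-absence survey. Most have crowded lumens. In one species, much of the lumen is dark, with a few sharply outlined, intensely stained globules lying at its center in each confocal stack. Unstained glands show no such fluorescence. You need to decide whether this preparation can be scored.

**Assessment:** The preparation is usable. Whole glands become hard to interpret when luminal staining is faint or missing, because the wall of a particular species may be keeping the dye out. Such glands must be opened and restained before anyone claims absence. Here, globules in the center of the lumen are intensely stained, so dye has plainly crossed the wall. A clear positive needs no puncturing, even when the structures are few.

**Action:** Score the species as present, following your usual routine. Step through the stack and select planes that show the globules well inside the epithelial boundary, so that readers can distinguish them from droplets within cells. Save those images with an unstained control taken at the same settings. Record the number of males examined and the staining conditions, and note that the globules were sparse.

**Interpretation:** This survey asks whether luminal neutral lipid structures occur, so sparse and crowded glands receive the same code. Dark space between the globules does not weaken that call, and no second dye is needed to support it.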